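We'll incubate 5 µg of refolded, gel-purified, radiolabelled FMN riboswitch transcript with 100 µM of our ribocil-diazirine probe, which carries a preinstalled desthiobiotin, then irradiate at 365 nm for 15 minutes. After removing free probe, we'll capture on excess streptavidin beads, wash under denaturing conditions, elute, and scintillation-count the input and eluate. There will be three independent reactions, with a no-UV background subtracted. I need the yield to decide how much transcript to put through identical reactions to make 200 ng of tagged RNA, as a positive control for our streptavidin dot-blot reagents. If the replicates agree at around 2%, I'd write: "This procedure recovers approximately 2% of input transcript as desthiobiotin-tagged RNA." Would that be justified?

The first thing I wonder is whether the counts really represent tagged RNA. The label is on a gel-purified transcript, so eluate over input should follow RNA recovery. Ribocil binds tightly enough that it might carry RNA onto the beads without a crosslink, but the denaturing washes should disrupt that, and the no-UV subtraction covers what remains, along with ordinary bead sticking. Could irradiation alone make the RNA stick? RNA barely absorbs at 365 nm, and the beads only arrive afterwards, so there's no convincing route to that.

Then there's the 100 µM probe, which could well label sites outside the binding pocket. That would matter if you were using photocapture to measure occupancy or demonstrate selectivity. But streptavidin recognises desthiobiotin wherever it sits, so that RNA is still the product you want. The tag is preinstalled, leaving no click efficiency to account for, and removing free probe before adding excess beads deals with competition for capture.

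Desthiobiotin binds less tightly than biotin, so you might lose some tagged RNA during washing, and elution may be incomplete. Either would make 2% an underestimate of crosslinking. Your sentence says "recovers", though, and those losses belong in a recovery figure, since the preparative runs will suffer them too.

Does the number carry over to making the control? A larger volume or higher RNA concentration could change light exposure or probe availability, but you're repeating identical reactions, and three independent replicates test exactly that repeatability. At 2%, each 5 µg reaction gives about 100 ng, so 200 ng takes about 10 µg of transcript.

So yes, if the replicates agree at around 2%, the sentence is justified as written. Go ahead as planned, and expect two 5 µg reactions to give you roughly the amount you need.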